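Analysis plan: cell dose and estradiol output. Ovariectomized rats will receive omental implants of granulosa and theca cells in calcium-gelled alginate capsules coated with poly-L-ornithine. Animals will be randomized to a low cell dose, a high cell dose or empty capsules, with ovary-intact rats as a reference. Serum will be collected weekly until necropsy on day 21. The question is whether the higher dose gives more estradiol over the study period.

We will compare doses using a standard mixed model of log estradiol, with group, day and their interaction as fixed effects and rat as a random effect. Calcium-gelled implants can lose estradiol output from about day 40-60 while progesterone holds and gonadotropins stay suppressed, possibly because the gel calcifies. Our animals finish on day 21, well before that window, so no additional crosslinker group is needed. Conclusions will cover three weeks only. Because laboratories differ on the late decline, any longer follow-up should check estradiol weekly through day 90.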